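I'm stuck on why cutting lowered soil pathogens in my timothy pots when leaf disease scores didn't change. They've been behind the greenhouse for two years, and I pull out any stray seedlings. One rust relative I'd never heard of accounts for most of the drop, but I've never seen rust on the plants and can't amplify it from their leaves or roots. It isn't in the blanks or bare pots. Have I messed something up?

Probably not. My best bet is that your rust relative lives on moss in the pots. Some relatives of rusts, such as Eocronartium and Jola, parasitise mosses, and guild databases can count them as plant pathogens. Two years outdoors is plenty for moss to establish, and pulling seedlings wouldn't remove it. Its absence from bare pots doesn't make timothy the host, because those pots also differ in shade, moisture and what else grows there. A moss host would explain the unaffected grass. Why cutting would suppress the fungus is less certain, though tall timothy may keep the surface shaded and damp while cut pots dry out.

Look up the genus's recorded hosts and BLAST the ASV, then inspect the pots, including the bare ones, with a hand lens. These are the possibilities, likeliest first:

- If it is a moss parasite, its reads may track moss cover, although cutting could also reduce infection without reducing the moss. Score cover in each pot, or use old photographs, and run your existing PCR on moss, the top centimetre of soil and deeper soil from about five pots per treatment. A strong signal in moss and little at depth would be good evidence.
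- If the name is wrong, you'll probably see a weak or partial match, or equally good hits to unrelated fungi. Relabel it at the rank the evidence supports and leave its guild unassigned.
- If it is a true rust from nearby plants, tall grass may be trapping its spores. Look for an infected host nearby and test surface litter, although your negative leaves make this less likely.

Include a positive soil extract in those PCRs, and spike some into a plant extract to rule out inhibition. If there is no moss and the identity stays unclear, sequencing part of the LSU should help place it.

Meanwhile, recalculate the pathogen total with and without this taxon, and again using only pathogens known from grasses. Do the same for any diversity measures, since reducing one dominant taxon raises evenness. If the effect disappears, report that cutting reduced one fungus's relative abundance, with no evidence of a change in timothy disease. Next time, remove the moss and surface layer before coring and freeze them separately.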